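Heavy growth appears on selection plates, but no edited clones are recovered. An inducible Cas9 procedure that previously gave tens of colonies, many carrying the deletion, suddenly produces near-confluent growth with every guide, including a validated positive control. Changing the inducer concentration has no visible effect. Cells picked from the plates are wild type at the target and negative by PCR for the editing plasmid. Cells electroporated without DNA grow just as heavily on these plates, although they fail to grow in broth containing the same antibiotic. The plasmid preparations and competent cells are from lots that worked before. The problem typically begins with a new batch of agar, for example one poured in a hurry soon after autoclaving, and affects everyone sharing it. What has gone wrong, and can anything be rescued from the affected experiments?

The plates aren't selecting. Most likely the antibiotic was added while the agar was too hot, although omitting it or adding too little would look identical. The no-DNA cells grow on agar but not in antibiotic broth, so they are still sensitive. Your lawn is untransformed cells, which have no Cas9 to respond to inducer.

Discard the unused plates and warn everyone sharing them. Cool fresh agar to 50 to 55°C, add the antibiotic stock that worked in broth, check the dose and mix well. Streak plasmid-free and plasmid-carrying cells on old and new plates without inducer. Plasmid-free growth on only the old batch confirms the diagnosis. If they grow on both, check the medium recipe and the concentration needed on agar.

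The best rescue is any leftover recovery culture, replated on good plates. Otherwise, wash the lawns into broth and plate dilutions, or replica plate, onto proper selection, since real transformants may be buried there. Restreak survivors, confirm the plasmid, then induce and screen as usual. Treat positives from one plate as possible siblings, and don't calculate editing efficiencies from them.

Transformants will be heavily outnumbered and may have lost the plasmid, so repeat the electroporations in parallel with your existing DNA and cells. A quick streak of the sensitive strain on each new batch will catch this next time.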